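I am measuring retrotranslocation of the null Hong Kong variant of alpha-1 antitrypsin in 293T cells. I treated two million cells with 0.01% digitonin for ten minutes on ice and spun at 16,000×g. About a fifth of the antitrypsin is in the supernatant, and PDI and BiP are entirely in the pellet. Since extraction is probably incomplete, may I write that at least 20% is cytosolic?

No, 20% is the most that could be free in your extract. Transport vesicles stay in that supernatant, and PDI and BiP can miss them. They could account for anything from a little of the signal to all of it.

Respin fresh supernatant at 100,000×g for 30 minutes at 4°C and confirm that ERGIC-53 disappears. Challenge both supernatants with trypsin, with and without Triton X-100, because only free antitrypsin is digested without detergent. Then report final supernatant / (final supernatant + both pellets), corrected for cell equivalents.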